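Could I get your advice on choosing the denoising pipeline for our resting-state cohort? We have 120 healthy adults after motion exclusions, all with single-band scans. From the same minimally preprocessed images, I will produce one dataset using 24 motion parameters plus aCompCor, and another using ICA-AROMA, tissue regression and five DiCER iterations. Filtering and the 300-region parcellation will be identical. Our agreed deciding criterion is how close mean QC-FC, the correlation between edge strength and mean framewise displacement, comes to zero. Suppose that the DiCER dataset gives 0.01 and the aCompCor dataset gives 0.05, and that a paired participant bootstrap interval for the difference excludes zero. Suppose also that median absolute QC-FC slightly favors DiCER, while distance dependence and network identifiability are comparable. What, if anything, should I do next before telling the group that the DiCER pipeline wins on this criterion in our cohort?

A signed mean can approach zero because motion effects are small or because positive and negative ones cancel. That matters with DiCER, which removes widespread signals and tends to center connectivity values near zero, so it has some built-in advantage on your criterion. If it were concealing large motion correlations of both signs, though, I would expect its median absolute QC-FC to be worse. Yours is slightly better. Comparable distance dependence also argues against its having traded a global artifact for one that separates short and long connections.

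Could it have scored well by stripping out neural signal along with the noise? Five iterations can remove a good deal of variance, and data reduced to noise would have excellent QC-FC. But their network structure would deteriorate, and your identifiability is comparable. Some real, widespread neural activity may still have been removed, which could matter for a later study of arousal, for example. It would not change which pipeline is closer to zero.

What those five iterations remove does depend on what AROMA hands them, though, so it matters whether that input is the same every time. It need not be, because ICA begins from random starting values and can settle on different components. Your 0.01 is therefore one draw from a range of possible results, while the aCompCor value is fixed for these images. Resampling participants reuses the same decompositions, and your secondary measures come from that same draw.

Only experimental testing of this combination tells us how wide the range can be. With about 120 people, identical inputs can give mean QC-FC values several hundredths above or below zero, enough to erase your margin. The evidence is thin and the spread varies between cohorts.

I would hold the announcement and repeat the pipeline from the ICA onward about ten times, with new seeds and freshly estimated tissue and DiCER regressors. Score each repetition on its own, since averaging connectivity first would test a different pipeline. Report the mean, minimum and maximum. A range that stays clearly within 0.05 of zero supports your claim, while one that reaches beyond it means that the winner can change with the seed.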